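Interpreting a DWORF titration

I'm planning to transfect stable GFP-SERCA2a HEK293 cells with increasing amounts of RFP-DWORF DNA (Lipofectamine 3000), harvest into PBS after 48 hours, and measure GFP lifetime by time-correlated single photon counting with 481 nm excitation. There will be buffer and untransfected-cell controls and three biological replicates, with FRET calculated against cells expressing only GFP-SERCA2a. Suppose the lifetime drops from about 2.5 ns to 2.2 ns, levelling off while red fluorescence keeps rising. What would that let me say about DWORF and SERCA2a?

GFP lifetime tells us how quickly the excited donor loses its energy, and an RFP within roughly 10 nm speeds that up. It is largely independent of donor concentration. Here we get an average FRET efficiency of 1 − 2.2/2.5, or 12%.

What if DWORF did not bind SERCA2a at all? Both proteins occupy the ER membrane, so crowding could still produce FRET, possibly several percent at high expression. But at efficiencies this low, that signal should keep rising roughly in proportion to acceptor density. We instead have a plateau while red fluorescence climbs, as expected when a limited number of binding sites fills. For crowding to mimic this, ER DWORF would have to stop accumulating while nearly all the extra protein went elsewhere. That is less likely, and a look at the red distribution would reveal it.

Could other photons shorten the apparent lifetime? Autofluorescence and scattered light can, but the untransfected cells and buffer show their size, which should be small beside a stable GFP line. Light at 481 nm also weakly excites RFP, and some red proteins have green-emitting immature forms. With an ordinary GFP bandpass filter that contribution should be minor, and it too would grow with RFP expression, so it fits the plateau poorly.

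We can therefore say that DWORF shows saturable FRET with SERCA2a in these cells, supporting a specific association of the tagged proteins, with a maximal apparent efficiency of about 12%. That value averages over bound and unbound donors, including those in cells that escaped transfection or paired with immature RFP, so it is neither a bound fraction nor a direct distance. The titration also gives no absolute affinity or evidence of pump activation. Competition with untagged DWORF would strengthen the specificity claim, while activation would need a calcium transport or ATPase assay.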